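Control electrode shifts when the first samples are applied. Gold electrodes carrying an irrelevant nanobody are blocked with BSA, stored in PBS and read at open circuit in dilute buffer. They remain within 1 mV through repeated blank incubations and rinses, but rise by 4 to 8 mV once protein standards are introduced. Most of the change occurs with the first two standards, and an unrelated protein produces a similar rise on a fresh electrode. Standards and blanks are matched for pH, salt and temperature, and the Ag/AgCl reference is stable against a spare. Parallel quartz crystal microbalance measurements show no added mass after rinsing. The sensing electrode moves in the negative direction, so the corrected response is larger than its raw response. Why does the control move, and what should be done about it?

Most likely, contact with protein is changing the surface potential, which can happen despite BSA blocking and even when the protein rinses away. A saturating shift that needs protein, but no particular protein, suggests a surface that is still being conditioned. The mechanism is uncertain, though exchange with or rearrangement of the BSA layer is plausible. Open-circuit potential responds to interfacial charge, dipoles and background redox reactions, all of which can change with no net mass gain.

First, try storing both sensing and control electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, so the surface settles before you take a baseline. Rinse with PBS, incubate in blank sample buffer for 15 minutes, then rinse and read in your dilute buffer. This may not suit every surface, so check on spares that the control stays flat across your standards and sample matrix, and that the target response survives. Lysozyme is positively charged and may bind acidic analytes, so screen other dilute proteins if it interferes.

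If the shift persists, two other causes are worth considering:

- A little protein may be filling bare gold defects. These can dominate the potential while holding too little mass for the microbalance to detect.
- The protein stocks may carry a small surface-active or redox-active contaminant, such as a preservative or metal ions.

To separate these, apply a standard's protein-free ultrafiltrate (from a prerinsed filter) to one fresh control, and thoroughly buffer-exchanged protein to another. If the filtrate reproduces the rise, desalt your stocks. If only the protein does, work on the surface:

- Precondition both electrodes with an unrelated protein at your highest standard concentration. Use two or three normal incubation and rinse cycles, or continue until successive readings agree within 1 mV.
- Keep a constant carrier background, such as 0.1 mg/mL BSA, in blanks and standards so that total protein barely changes.
- Backfill with a short PEG-terminated thiol, if your coupling chemistry allows, or try casein as the blocker. Improvement with backfilling points to exposed gold, while loss of fluorescently labelled BSA would support exchange.

Meanwhile, treat the larger corrected response cautiously, since you may be counting the control's rise as signal. Subtraction is valid only if the sensing electrode has the same positive background hidden under its negative signal, but different nanobody surfaces can even shift in opposite directions. Run the unrelated protein over both types. If they rise equally, the correction is reasonable. If they differ even after conditioning, you need a control better matched in charge and coverage. Report both raw traces alongside the difference. After successful conditioning, the raw and corrected responses should converge.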